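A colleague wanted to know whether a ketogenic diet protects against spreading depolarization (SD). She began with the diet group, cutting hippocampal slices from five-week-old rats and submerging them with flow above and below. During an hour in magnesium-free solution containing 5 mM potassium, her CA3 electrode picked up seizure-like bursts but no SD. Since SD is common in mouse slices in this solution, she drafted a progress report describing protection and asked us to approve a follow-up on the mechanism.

The follow-up should wait, because rats on ordinary chow would probably look the same. In this solution, about three quarters of submerged rat slices develop seizure-like events, while few or none develop SD. Neither youth nor two-sided flow removes that pattern. Her benchmark belongs to mice, which give SD in roughly 80% of slices with two-sided flow and 20% without it. A diet cannot be credited with preventing an event that was unlikely anyway.

She should first record chow-fed littermates, and run mouse slices with two-sided flow to confirm that the rig can produce and detect SD. These checks matter because the expected rates rest largely on one laboratory's experience.

To test protection, she should move both diet groups to a true interface chamber and confirm that controls produce SD. Alternatively, she can compare thresholds for SD triggered by focal potassium. If she keeps the present arrangement, seizure-like events should become her primary outcome.

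For now, the report should state only that SD was not seen, with an approximate 95% upper bound of 3/n for n slices, or higher if slices cluster by animal.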